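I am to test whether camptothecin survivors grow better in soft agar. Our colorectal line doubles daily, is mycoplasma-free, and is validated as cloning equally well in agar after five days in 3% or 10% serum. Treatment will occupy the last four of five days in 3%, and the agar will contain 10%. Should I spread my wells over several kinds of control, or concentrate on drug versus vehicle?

The cells will live in one medium and be judged in another, and earlier feeding can follow them into a test. Probiotic E. coli that blood serum kills after rich broth can multiply in it after minimal medium.

For that to mislead me, the reduced serum would have to depress my baseline. It does in LS174T, where five days at 3% leaves few or no colonies despite 10% in the agar, so a full-serum control is needed too. But our line's validation covers exactly this concentration and duration, and its baseline doesn't move.

The matched pair is enough. I'll harvest drug and vehicle arms identically, plate 5,000 viable cells per well in triplicate, score at two weeks, and report the difference in colony-forming efficiency.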